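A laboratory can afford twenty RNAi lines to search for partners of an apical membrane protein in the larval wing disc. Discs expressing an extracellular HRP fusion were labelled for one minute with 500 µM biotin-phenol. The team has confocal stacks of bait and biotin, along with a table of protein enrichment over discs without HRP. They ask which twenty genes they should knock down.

The ranking depends on what enrichment measures. For any protein, recovered signal is L + D + B, where L is labelling near the bait, D is distant labelling and B is background. Omitting HRP removes both L and D, so:

enrichment = (L + D + B) / B.

This indicates proximity only when D is small. At 500 µM, D can dominate, probably because radicals exhaust local targets and reach basement membrane micrometres away. The top twenty could therefore include matrix proteins that never approach the bait.

Compare bait and biotin peaks through the stacks before ordering. If they separate, shrink D by relabelling at 50, 40, 20 and 10 µM, keeping a 30-minute incubation and one minute of 1 mM peroxide, or by quenching at 15 seconds. Seek coincident peaks, dependable signal and a high per-cell R = (apical intensity − background) / (matrix intensity − background).

Titrate in the preparation used for bulk collection, then repeat the proteomics and rank that table. Support for this adjustment comes from imaging alone, so confirm where shortlisted proteins localise.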